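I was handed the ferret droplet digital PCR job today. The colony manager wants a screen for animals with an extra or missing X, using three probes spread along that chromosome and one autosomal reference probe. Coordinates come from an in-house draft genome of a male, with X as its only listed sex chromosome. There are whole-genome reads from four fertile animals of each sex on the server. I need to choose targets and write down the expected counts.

My instinct is to write two copies for females and one for males. But the sequenced ferret had a Y, and its sequence may have been stitched into the X or an autosome. A probe on such a block would read zero in healthy females while giving a reassuring one in males. My reference probe is exposed to the same risk.

So I will start with the reads. I will divide each animal's depth by its autosomal average, leave the zeros in, and plot S = 1 − (female mean / male mean) in windows. A whole-X average would bury a misplaced block.

I want the X probes in stretches near −1 and the reference in an autosomal stretch near 0. Anything above about 0.7 is candidate Y. I will check that every male has coverage there and confirm it by PCR on both sexes. Real Y sometimes scores lower, so I will avoid ambiguous windows as well.

Depth cannot vouch for individual primers, so I will try the finished assays on known males and females before screening.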